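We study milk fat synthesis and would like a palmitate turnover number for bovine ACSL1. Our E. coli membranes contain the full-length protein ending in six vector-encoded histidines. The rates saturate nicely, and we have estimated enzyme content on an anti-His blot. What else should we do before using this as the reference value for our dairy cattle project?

An ACSL can saturate normally while working far below its native rate. C-terminal tagging can make human ACSL6 about tenfold less active per enzyme than N-terminal tagging. Experience differs across laboratories, so test whether your bovine enzyme suffers too.

Shift the histidines to the N-terminus and restore the natural stop. Express the old, new and untagged proteins separately, then compare background-subtracted rates per enzyme using one anti-ACSL1 antibody. Adopt the untagged value if they diverge. Literature numbers from C-terminally tagged enzymes cannot validate yours.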